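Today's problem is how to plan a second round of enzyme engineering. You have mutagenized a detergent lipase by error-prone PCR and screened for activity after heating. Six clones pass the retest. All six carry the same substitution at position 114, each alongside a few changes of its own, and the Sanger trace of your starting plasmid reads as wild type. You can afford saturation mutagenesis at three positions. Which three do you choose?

Most of you put 114 first. But how common was that change before you heated anything? The trace cannot tell you, because it can hide variants below roughly 15–20%. A bottleneck in PCR or cloning can turn such a minority into most of the library. Its descendants collect different extra mutations, so they look like separate discoveries.

Call its starting frequency f. Even if it does nothing, it appears in all k winners with probability f^k. With f at 0.9 and six winners, that is about a coin toss.

So before ordering primers, plate your saved library, selecting only for the plasmid, and sequence four random colonies. If the change at 114 turns up, treat it as probable background. If it doesn't, it is unlikely to dominate, though showing enrichment takes more clones.

Next, look among the other substitutions for clusters or similar chemical changes. Build each candidate singly in a purified, verified parent, including 114, and measure heat survival in fresh cells. Retry failures together with the shared change. Those measurements choose your three positions.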